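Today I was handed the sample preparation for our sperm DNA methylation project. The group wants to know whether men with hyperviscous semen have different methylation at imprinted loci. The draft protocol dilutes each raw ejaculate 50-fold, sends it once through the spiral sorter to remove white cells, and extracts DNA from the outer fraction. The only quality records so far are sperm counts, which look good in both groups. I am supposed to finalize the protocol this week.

Those counts cannot tell me purity. In viscous samples, most leukocytes may initially exit alongside normally focused sperm, perhaps displaced by gel that survives dilution. Their DNA could mimic a group difference. I will recirculate the outer fraction, discarding the inner, for four passes initially, since the first couple mostly condition the fluid. In test aliquots, I will count 10-µm beads after each pass and image their return to the inner wall, prewashing if they stay outward. Because this rests on limited bead evidence, I will also count real leukocytes before extracting DNA.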